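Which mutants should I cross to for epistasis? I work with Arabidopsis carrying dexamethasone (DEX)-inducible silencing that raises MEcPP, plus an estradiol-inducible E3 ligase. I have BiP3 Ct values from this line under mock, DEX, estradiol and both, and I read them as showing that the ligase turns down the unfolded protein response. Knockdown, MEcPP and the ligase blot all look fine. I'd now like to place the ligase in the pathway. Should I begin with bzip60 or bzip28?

**Best answer**

Hold off on both crosses until you know that the phenotype belongs to the ligase. Adding estradiol can lower MEcPP-triggered BiP3 and spliced bZIP60 in Arabidopsis that has no XVE cassette at all. It can do so with knockdown and MEcPP intact, so none of your checks rules it out. You might spend several generations mapping a response to your inducer.

What you're missing is the silencing-only parent given both chemicals. It deserves a place in any first experiment of this kind, even at the cost of the unstressed samples.

1. Set up four replicated groups, all on DEX: parent with estradiol's vehicle (P0), parent with estradiol (P1), ligase line with vehicle (L0) and ligase line with estradiol (L1). An empty-vector line in the same silencing background is an even better comparator, since it also activates XVE.
2. Run them simultaneously with identical doses and timing. Don't attach new parental samples to your old data.
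3. Start estradiol only after germination, as seedlings germinated on it can be stunted. Use no more, for no longer, than reliable ligase induction requires.
4. Make sure that knockdown is comparable everywhere. A gap between P0 and L0 suggests leaky expression or an insertion effect.
5. Convert each replicate to Ct(reference) − Ct(BiP3) and take group means. P1 − P0 is what estradiol does, and (L1 − L0) − (P1 − P0) is what the ligase adds, both on a log2 scale.
6. Fit a two-way ANOVA and report the genotype × estradiol interaction with its confidence interval.

A convincingly negative interaction justifies the crosses. If the lines fall in parallel, you have no demonstrated ligase phenotype to map. If estradiol flattens BiP3 almost completely, or you need lengthy treatments, test independent constitutive ligase lines against the parent.

These four groups assume that DEX induction is settled and say nothing about unstressed plants, so restore mock and estradiol-only groups if you can. Also, the suppression rests on little evidence and has no established mechanism. P1 − P0 will tell you whether it matters at your dose.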